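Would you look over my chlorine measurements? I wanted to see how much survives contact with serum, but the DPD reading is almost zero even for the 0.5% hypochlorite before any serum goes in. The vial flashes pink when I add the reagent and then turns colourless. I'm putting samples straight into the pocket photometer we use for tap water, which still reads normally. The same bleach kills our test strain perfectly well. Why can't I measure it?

You have far too much chlorine for the test, and it is bleaching the DPD. The pink flash followed by clearing is the classic sign. Your 0.5% solution is about 5,000 mg/L, while most pocket photometers read only up to somewhere between 2 and 8 mg/L.

Dilute it 1 in 5,000 by making 1 mL up to 100 mL, then 2 mL of that up to 100 mL. Use ultrapure water and clean glassware, and read immediately. You should get a lasting pink and about 1 mg/L. If it reads well below that, check the stock by iodometric titration, since bleach weakens in storage.

A few things will matter once you add serum:

- Run the reaction at full strength and dilute only at each sampling time, so the ratio of chlorine to serum stays realistic.
- Try 1 in 50, 1 in 500 and 1 in 5,000, because the residual is unknown. A stronger colour in a more dilute sample reveals bleaching.
- Measure both free and total chlorine. Serum forms chloramines, which kill much less effectively and can creep into the free reading, so take that promptly and treat it as an upper estimate.
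- Zero on the diluted sample before adding DPD, and keep thiosulfate neutraliser out of these aliquots, as it removes the chlorine.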